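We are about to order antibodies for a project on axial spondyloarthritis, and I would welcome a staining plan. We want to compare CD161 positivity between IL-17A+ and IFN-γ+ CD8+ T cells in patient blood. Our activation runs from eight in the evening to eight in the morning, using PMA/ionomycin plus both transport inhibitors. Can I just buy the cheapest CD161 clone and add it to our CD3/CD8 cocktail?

Buy DX12 and put it in the cytokine cocktail. Your overnight activation will deplete surface CD161, probably by internalization, so staining it alongside CD3 and CD8 would underestimate both fractions. DX12 has detected it in cells treated with Foxp3/transcription factor buffers, whereas another clone would need validating.

Carry an unstimulated sample from each patient throughout. After viability and CD3/CD8 staining, fix, permeabilize and block Fc receptors. Incubate with the CD161, IL-17A and IFN-γ antibodies in permeabilization buffer for 30 minutes at 4°C, wash twice in that buffer, and acquire. Draw gates from permeabilized fluorescence-minus-one controls. Within CD8+ T cells, divide each cytokine's CD161+ producers by its total producers, and state that this includes intracellular CD161.

How much signal returns is not well established. Try both staining orders in your first few patients, dividing the stimulated CD161+ frequency by the unstimulated one. Expect a ratio closer to one with staining after permeabilization, and look for similar unstimulated frequencies either way.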